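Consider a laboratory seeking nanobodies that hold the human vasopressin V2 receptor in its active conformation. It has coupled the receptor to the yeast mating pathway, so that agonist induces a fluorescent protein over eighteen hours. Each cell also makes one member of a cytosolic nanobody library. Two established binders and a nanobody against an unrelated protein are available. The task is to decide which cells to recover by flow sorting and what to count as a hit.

Because active-state binders often occupy the G protein pocket, collecting dim cells seems natural. Doing so can discard the best clones. Many human receptors reach the yeast surface inefficiently, and a stabilizing partner can apparently act as a chaperone. Below reporter saturation:

Output fold change ≈ surface receptor fold change × fraction of signaling retained per receptor.

Either term can dominate. Some binders raise maximal output twofold to more than tenfold with no basal increase, while others abolish the response. The direction must therefore be measured, which makes the first two steps the most important.

1. Express the established binders and the irrelevant nanobody in the library format and titrate agonist. Subtract background, then calculate binder-to-control ratios separately at zero and maximal agonist.
2. If the benchmarks enhance, collect the bright tail with agonist present. Put the cutoff where benchmark cells are most enriched over controls, loosening it to retain twofold enhancers. If they inhibit, collect dim cells. A laboratory without benchmarks should keep both tails separately.
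3. Sort enhancers again without agonist, keeping cells at control baseline to remove constitutive activators.
4. Retransform individual clones. Call an enhancer a hit when maximal output is reproducibly higher and basal output is unchanged. Start at about twofold and adjust for control variability.
5. Measure surface receptor with and without nanobody, for example by placing a small luciferase fragment on the receptor's extracellular end and anchoring its complement in the periplasm. Surface gains should track signaling gains, and the irrelevant nanobody should do nothing.
6. Confirm specificity with an unrelated receptor and conformational preference with an agonist-affinity shift.

Evidence for enhancement is confined to a few related binders and one mutant receptor. Chaperoning is inferred from correlation, and this sorting scheme is untested on a library. Enhancement may fade with good trafficking or acute delivery, so recalibrate each construct.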